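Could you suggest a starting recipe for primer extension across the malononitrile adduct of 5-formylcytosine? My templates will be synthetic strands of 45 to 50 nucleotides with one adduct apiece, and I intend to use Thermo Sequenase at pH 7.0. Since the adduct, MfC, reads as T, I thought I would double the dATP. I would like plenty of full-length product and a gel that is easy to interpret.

Move the dATP in the other direction. Your enzyme accepts both A and G opposite MfC, and taking A causes it to pause. Doubling dATP would encourage the insertion that leaves unfinished strands on your gel, whereas giving G the advantage lets more of them continue.

Anneal 3 pmol of labelled primer to 4 pmol of template. Make up a 10 µL reaction with 2 U of enzyme and final concentrations of 37.5 µM dATP, 150 µM dGTP, and 75 µM each of dCTP and dTTP. Hold it at 60 °C for two hours, then resolve the products on a denaturing gel. Stay at pH 7.0, because G competes less well in more alkaline buffer.

You should still expect some product to stop around the adduct. An unmodified copy run beside it will help you recognise which bands belong to MfC. If you later add dideoxy terminators, always keep one lane without them so that you don't read a pause as a base. Begin with four times as much dGTP as dATP.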